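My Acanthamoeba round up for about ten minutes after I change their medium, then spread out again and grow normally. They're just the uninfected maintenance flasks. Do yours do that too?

I don't keep cultures myself, but that's normal for Acanthamoeba. They pull in their pseudopodia after a shift in temperature or osmolarity, or a rush of liquid, and spread again once they've adjusted. Recovery within ten minutes followed by normal growth means there's nothing to fix.

If you'd like to reduce it, bring the medium to the temperature you grow them at, pipette it down the wall opposite the cells and don't leave the monolayer uncovered. Cold medium is the usual trigger. Rounded cells are more loosely attached, so avoid rinsing or swirling the flask until they've flattened.

When you use them for infections, give them 30 to 60 minutes to settle after a medium change and handle an uninfected control identically, so you don't mistake this for an early cytopathic effect. I'd only investigate if they began staying round for hours, floating in large numbers, forming double-walled cysts or growing more slowly.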